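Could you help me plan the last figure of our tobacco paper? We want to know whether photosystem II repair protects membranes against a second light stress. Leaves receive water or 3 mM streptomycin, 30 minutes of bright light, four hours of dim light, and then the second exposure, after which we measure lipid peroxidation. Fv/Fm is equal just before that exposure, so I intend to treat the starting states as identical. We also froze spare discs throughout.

Run HPLC on the spare discs before treating those starting states as identical. Streptomycin can delay the removal of zeaxanthin even after stress too mild to separate the Fv/Fm curves. Zeaxanthin helps protect lipids, so any surplus could hide part of the harm from losing repair.

For both treatments, measure violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) before the first exposure, at its end and through the dim interval. Express them as DEPS = 100 × (Z + 0.5A)/(V + A + Z). The last sample matters most, since treated leaves may enter the second stress about ten percentage points higher. Use the scatter among your discs to decide whether you can resolve that.

If the groups differ, show starting DEPS beside peroxidation and state that the comparison includes both blocked repair and altered pigments. If you can exclude such a gap, proceed as planned.

The epoxidase's nuclear origin is no safeguard, because the drug seems to act indirectly, possibly through the repair block itself. Support for this is still slim, so let your own discs decide.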